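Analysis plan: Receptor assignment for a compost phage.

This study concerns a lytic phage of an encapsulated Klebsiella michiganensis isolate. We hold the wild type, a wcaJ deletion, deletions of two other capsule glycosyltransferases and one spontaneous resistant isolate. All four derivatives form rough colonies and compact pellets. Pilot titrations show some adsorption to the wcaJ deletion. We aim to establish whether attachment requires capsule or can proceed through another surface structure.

Our conclusion will rest on comparing remaining polysaccharide with adsorption across all mutants. Appearance is insufficient, because one rough mutant may retain large polymer and bind most phage within an hour while another binds almost none. Evidence for this is correlational and differs among laboratories, so we will test it in this host.

1. We will extract about 10⁹ CFU of each strain with hot phenol and water, remove protein and nucleic acid, precipitate with ethanol, remove lipopolysaccharide (LPS) by ultracentrifugation and dialyse.
2. Extracts will undergo 12% SDS-PAGE and alcian blue staining. We will compare size distributions, noting material above 250 kDa, since increased LPS can mask capsule loss in totals. LPS will be silver-stained separately.
3. Adsorption will be sampled at 5, 10, 30 and 60 minutes at matched cell densities, ending before progeny release in productive hosts. Percent adsorbed will equal 100 × (1 − free titre / time-matched cell-free titre).
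4. Spots and individual plaques will be scored separately. Haze without plaques may reflect enzyme activity, and absent plaques will not be taken as failed attachment.
5. Because alcian blue is not capsule-specific, any retained polymer will be checked with capsule antiserum or a specific depolymerase.
6. We will complement the deletions and measure neighbouring gene expression, as one deletion can depress other transferases.

Our interpretation is fixed in advance. If adsorption increases over time only in mutants with large polymer, residual polysaccharide will be the leading candidate. If a mutant barely binds despite retaining LPS and candidate proteins, those structures alone will be judged probably insufficient. If binding persists without detectable polymer, we will test another receptor using double mutants. Should no usable gel be obtained, we will report any reduction in adsorption and state that residual capsular material remains possible.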